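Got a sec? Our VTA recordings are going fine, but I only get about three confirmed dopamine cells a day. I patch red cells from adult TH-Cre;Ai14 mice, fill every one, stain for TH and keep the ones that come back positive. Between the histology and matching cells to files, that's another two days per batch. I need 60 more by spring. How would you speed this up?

I'd stop staining every cell, but first change the label. Ai14 permanently marks cells that ever expressed Cre, and TH-Cre also labels many nondopaminergic neurons, especially near the midline.

DAT-Cre;Ai14 is much more specific. If you can get adults, confirm TH overlap in two or three brains and your first 15 to 20 fills, then just spot-check. It can underrepresent medial cells with low DAT, so record positions and compare with your existing data.

If breeding would eat your deadline, inject a Cre-dependent GFP AAV into your current mice and wait two to three weeks. That avoids developmental labeling, though you'll still need TH confirmation. Fill one cell per hemisphere, photograph the pipette position, and batch the staining.

Don't substitute Ih or spike width, since neither reliably identifies VTA dopamine cells.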